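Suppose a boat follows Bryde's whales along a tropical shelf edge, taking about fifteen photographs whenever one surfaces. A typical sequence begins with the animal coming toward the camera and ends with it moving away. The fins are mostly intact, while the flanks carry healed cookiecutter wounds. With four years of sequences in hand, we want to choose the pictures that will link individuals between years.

A fin is nearly a flat plate. Turned through an angle θ from broadside, its apparent length shrinks roughly as cos θ, halving at 60 degrees. Hence fin matching favors side views.

A healed bite, however, is a hollow. Its visibility probably depends on shading, so a scar that looks faint abeam may emerge as the whale turns away. Selecting by fin geometry can therefore remove the only link between years.

It follows that we should save all readable frames, including distant and finless ones, and treat each angle on each body region as separate evidence.

It also follows that we need two grades. With scores listed from best to worst, body grade = focus (1, 4, 9) + contrast (1, 3, 9). Fin grade = body grade + angle (1, 2, 9) + fin visibility (1, 8). Both become poor at 12. A flawless oblique frame earns 2 and 12 respectively, so only the first grade should judge scars.

This reasoning supplies no best angle, and none has been measured. Find your limits by tracking known scars through several surfacings until they become unreadable.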